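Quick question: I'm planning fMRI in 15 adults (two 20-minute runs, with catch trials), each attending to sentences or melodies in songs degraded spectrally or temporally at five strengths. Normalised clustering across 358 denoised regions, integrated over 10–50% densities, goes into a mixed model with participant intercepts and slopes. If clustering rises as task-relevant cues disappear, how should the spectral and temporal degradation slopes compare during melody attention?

Let's start with what the listener needs. Melody is carried mainly by pitch, which depends on fine spectral structure, while sentences depend more on rapid temporal modulation. Spectral degradation therefore removes the useful cue during melody attention, whereas temporal degradation leaves the relatively slow pitch contour largely recognisable. If we put increasing degradation on the horizontal axis, your premise gives us a rising spectral line and a much flatter temporal one.

Could one person among 15 create or reverse that difference? Everyone supplies both slopes across five strengths, so we have a within-person comparison, and participant slopes let the model treat disagreement between people as uncertainty. They don't make it immune to outliers, but to cancel an effect shared by the other 14, one person would need an opposite effect roughly 14 times as large. That is unlikely without an obvious data failure. One participant could tip a marginal significance test, but that gives us no reason to expect a different ordering.

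We might also wonder whether degradation changes overall connectivity and thereby shifts clustering. Fixed densities hold edge counts equal, normalisation accounts for the clustering expected in comparable random networks, and integrating over 10–50% avoids relying on one threshold. Any remaining artefact would have to differ enough between the two degradations to reverse their order, and nothing here suggests that.

So during melody attention we expect a positive spectral slope that is steeper than the temporal slope, which should be weak or near zero. We would test the spectral-minus-temporal slope contrast directly within that condition. The ordering should reverse during sentence attention, which would support task relevance over acoustics alone as the explanation.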